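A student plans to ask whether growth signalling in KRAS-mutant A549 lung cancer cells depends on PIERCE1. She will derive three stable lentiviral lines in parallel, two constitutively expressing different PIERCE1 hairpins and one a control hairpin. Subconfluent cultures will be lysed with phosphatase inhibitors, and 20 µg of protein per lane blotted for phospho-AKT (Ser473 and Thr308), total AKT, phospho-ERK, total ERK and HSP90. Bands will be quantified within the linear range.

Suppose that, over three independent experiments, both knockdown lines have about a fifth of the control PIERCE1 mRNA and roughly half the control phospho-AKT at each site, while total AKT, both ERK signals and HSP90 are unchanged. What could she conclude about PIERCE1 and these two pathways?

The main alternative to a real dependence is that the hairpins lower phospho-AKT by silencing other genes. That is a fair concern for a single hairpin, but two different sequences would have to hit separate unintended targets and produce the same selective change, of similar size, at both sites. Such a coincidence is unlikely, although rescue with hairpin-resistant PIERCE1 would exclude it more firmly.

Transduction and selection could also alter signalling. However, the control line underwent the same procedure in parallel, and two separately derived knockdown lines agree. Unchanged total AKT, HSP90 and phospho-ERK also argue against unequal loading, general sickness or wholesale phosphate loss during lysis. These effects are therefore poor explanations for a reproducible halving.

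She can conclude that PIERCE1 is needed for full steady-state AKT phosphorylation in A549 cells under these conditions, without affecting AKT abundance, whereas ERK phosphorylation is insensitive to this degree of knockdown. The remaining PIERCE1 could be sufficient for ERK, so complete independence is not established. Nor do the blots show that the action on AKT is direct, is specific to mutant KRAS or alters proliferation.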